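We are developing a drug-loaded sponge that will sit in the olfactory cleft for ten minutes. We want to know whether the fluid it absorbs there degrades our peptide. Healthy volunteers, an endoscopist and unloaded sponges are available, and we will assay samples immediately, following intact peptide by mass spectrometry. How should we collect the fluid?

Enzymes losing activity in storage would be the common concern, but your samples will be assayed fresh.

You are, however, sampling where two secreting tissues intermingle, and a collector in such a place may fill largely from the unintended one. Cleft sponges probably take up mostly respiratory mucus, which would explain why a small head-down lavage is much richer in Bowman's gland marker per unit protein.

That only causes an error if you attribute the fluid to olfactory mucosa. Your question concerns whatever enters a sponge at that site. If it is mostly respiratory mucus, then that is what your peptide will meet.

Have the endoscopist place an unloaded sponge exactly where the product will go, and leave it for ten minutes. Spin out the fluid, add the peptide, and follow its loss at 37°C alongside a buffer control.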